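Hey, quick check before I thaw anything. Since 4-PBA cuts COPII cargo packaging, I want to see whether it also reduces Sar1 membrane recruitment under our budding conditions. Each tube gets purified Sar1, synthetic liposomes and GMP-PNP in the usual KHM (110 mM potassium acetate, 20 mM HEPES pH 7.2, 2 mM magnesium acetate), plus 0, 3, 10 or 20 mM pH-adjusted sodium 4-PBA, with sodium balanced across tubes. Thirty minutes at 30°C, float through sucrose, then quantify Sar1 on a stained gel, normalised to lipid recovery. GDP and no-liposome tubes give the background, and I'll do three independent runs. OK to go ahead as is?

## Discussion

The quantity of interest is nucleotide-dependent Sar1 binding, and the readout is protein that floats per unit of recovered lipid. For these to correspond, Sar1 first has to load GMP-PNP. There is no Sec12, and millimolar magnesium slows exchange, but Sar1 can load spontaneously in the presence of suitable liposomes at this temperature. If loading were poor with this preparation, the untreated GMP-PNP tube would resemble the GDP tube, so the failure would be visible.

Next comes whether 4-PBA could change the readout without changing binding. As an aromatic carboxylate, it may partition into the bilayer at these concentrations, but it is a poor detergent and wholesale solubilisation is unlikely. Differences in liposome recovery are handled by the lipid normalisation. If partitioning altered insertion of the Sar1 amphipathic helix, that would be a real effect on recruitment, which is what the experiment asks about.

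Acidification and added sodium are already controlled. A single carboxylate binds magnesium weakly, and 20 mM is modest beside the acetate already present, so magnesium depletion is an unlikely explanation for any effect. Aggregated Sar1 should stay at the bottom of the gradient, with the no-liposome tubes reporting carryover. The compound will be diluted as the liposomes rise, but they also leave the unbound Sar1 behind, limiting any rebinding that might erase inhibition. A stained gel also avoids the interference that an aromatic additive could cause in an ultraviolet protein measurement.

Finally, reduced cargo packaging need not imply reduced Sar1 binding, since cargo capture happens later, largely through Sec24. A flat dose response would therefore be plausible and informative about direct recruitment to these liposomes, although it would not address Sec12-driven recruitment on native ER.

None of these risks looks likely to produce a misleading result unnoticed. It is reasonable to thaw the protein and go ahead as planned.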